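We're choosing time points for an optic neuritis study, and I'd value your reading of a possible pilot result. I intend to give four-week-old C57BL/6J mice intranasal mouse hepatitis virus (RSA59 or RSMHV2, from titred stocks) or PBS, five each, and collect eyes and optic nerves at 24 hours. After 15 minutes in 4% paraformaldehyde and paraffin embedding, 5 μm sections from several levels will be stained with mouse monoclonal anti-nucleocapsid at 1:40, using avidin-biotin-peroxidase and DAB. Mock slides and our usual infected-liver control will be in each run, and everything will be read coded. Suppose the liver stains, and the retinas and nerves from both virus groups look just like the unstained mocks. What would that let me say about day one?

If I imagine this negative later proving wrong, I look first for a step the liver control never shared. Your usual liver block verifies the antibody and detection reagents, but presumably not the 15-minute fixation. That is short for an intact eye, so could nucleocapsid have been lost? It would have to disappear almost entirely from every infected cell sampled. The mouse optic nerve is only a few tenths of a millimetre thick, the processing alcohols also fix protein, and light cross-linking generally spares epitopes. I would expect poor retinal morphology sooner than complete loss of an abundant antigen. Using a mouse antibody on mouse tissue mainly adds background, which your clean mocks argue against.

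Next I wonder about a tiny focus lying between sections, or infection below the staining threshold. Neither is excluded, but several levels from five mice per virus should reveal any substantial involvement. The timing also makes a true negative likely. At 24 hours after intranasal delivery, I would expect virus mainly in the nasal epithelium, perhaps just reaching the olfactory bulb. Reaching the optic nerve and retina should take further rounds of replication and spread, probably over days.

The liver also cannot tell me that these particular mice became infected. With titred stocks, failure across all ten seems unlikely, and it would matter more for interpreting persistent negatives at later times. Keeping the nasal tissue would let you check.

Provided the sections are intact, I would take the result at face value: neither virus produced detectable nucleocapsid antigen in the sampled retina or optic nerve one day after intranasal inoculation. That does not establish the absence of all viral RNA, or say whether the strains differ later. I would use day one as an early negative point and concentrate sampling at roughly days three to seven.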